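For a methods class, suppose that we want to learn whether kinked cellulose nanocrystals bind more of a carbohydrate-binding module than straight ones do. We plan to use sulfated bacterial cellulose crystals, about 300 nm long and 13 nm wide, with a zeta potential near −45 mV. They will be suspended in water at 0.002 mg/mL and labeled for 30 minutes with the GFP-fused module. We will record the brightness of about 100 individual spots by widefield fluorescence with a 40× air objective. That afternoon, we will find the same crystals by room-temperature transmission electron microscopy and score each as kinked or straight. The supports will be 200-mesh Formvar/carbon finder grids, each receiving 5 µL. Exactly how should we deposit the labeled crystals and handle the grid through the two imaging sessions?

The usual preparation is to glow-discharge the grid, adsorb the sample, blot, stain and dry. That was designed for electron microscopy alone, whereas your grid must first report GFP brightness. Uranyl stain is acidic and would compromise fluorescence, so it must come afterwards. Drying can also dim GFP unevenly, and might create kinks. The air objective doesn't require a dry specimen, since it can image through a coverslip.

Ordinary glow discharge in air also assumes that the sample will stick to negatively charged carbon. Your crystals are strongly negative, dilute and in water, with little salt to screen repulsion. Drying the whole drop would force them down, but would also deposit free GFP and encourage clumping. A positive surface should instead hold them through rinsing and both sessions. Polylysine provides one, although it may bind free module too.

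Is there enough material? Each drop contains 5 µL × 2 ng/µL = 10 ng. A crystal weighs roughly 300 × 13 × 13 nm³ × 1.6 × 10⁻¹² ng/nm³ ≈ 8 × 10⁻⁸ ng, giving 10 / (8 × 10⁻⁸) ≈ 10⁸ crystals. Over about 7 × 10⁶ µm², that is 10⁸ / (7 × 10⁶) ≈ 14 per µm², far too crowded to resolve optically. You need only a small fraction to attach.

I would therefore glow-discharge, apply 0.01% poly-L-lysine to the carbon for one minute, and rinse. Apply your 5 µL for about 30 seconds, then wash on three drops of dilute HEPES at pH 7.5 without letting the grid dry. Mount it in that buffer with a spacer, carbon facing the coverslip, and record fluorescence at fixed exposure, followed by brightfield images of the finder marks. Float the coverslip off, rinse in water, stain with 2% uranyl acetate, blot and dry. Relocate the spots at low electron dose, scoring only those containing one crystal.

I expect most crystals to stay put, but am less sure of the coverage. First run a spare grid through both sessions to tune adsorption time and confirm retention, and include a module-only grid to check for background spots.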